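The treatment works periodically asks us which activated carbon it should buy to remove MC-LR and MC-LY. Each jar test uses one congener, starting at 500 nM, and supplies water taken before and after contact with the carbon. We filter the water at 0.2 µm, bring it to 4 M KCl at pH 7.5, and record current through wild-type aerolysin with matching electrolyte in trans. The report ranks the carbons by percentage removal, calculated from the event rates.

Dilute each sample to no more than about 50 nM MC-LR or 25 nM MC-LY before recording. Aerolysin takes up these molecules efficiently and is slow to let go. Overloaded inlet water can therefore yield few countable events and make a good carbon look poor.

1. Dilute the inlet at least tenfold for MC-LR and twentyfold for MC-LY, keeping KCl at 4 M. Start treated water at the same dilution, since removal may be slight.
2. Run samples, blanks and calibrants at 160 mV, because MC-LY clears too slowly at 100 mV.
3. Examine the current before trusting a low rate. Two-level or persistent blockades call for further dilution and a voltage check. Clean, infrequent ones call for more recording time.
4. Fit an exponential to the inter-event times, convert the frequency using that congener's matching calibration, and multiply by the dilution factor. Percentage removal is 100 × (1 − treated concentration/inlet concentration).
5. Confirm that a second dilution gives the same corrected concentration, because the working limits rest on little evidence.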